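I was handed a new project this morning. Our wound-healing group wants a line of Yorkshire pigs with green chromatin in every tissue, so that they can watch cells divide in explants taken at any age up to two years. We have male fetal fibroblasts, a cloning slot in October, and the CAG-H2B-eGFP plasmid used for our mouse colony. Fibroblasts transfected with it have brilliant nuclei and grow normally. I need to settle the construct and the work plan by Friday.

The requirement that matters most is two years of life. Pigs with randomly integrated CAG-H2B-eGFP can be born normal, then develop hind limb lameness, tremor and ataxia at three to five months, with axonal degeneration severe enough to require euthanasia. My healthy fibroblasts and our healthy mice cannot rule that out.

Excess histone fusion is the likely cause, so I will use an endogenous promoter. Beta-actin (ACTB) should give about half the brightness, which is ample for live chromosome imaging and compatible with healthy breeding pigs.

1. I will cut the ACTB 3′ untranslated region with Cas9, leaving the coding sequence, stop codon and native polyadenylation signal intact.
2. My circular donor will carry an encephalomyocarditis virus internal ribosome entry site (IRES), then porcine H2B-eGFP, between arms of about 1 kb each. It gets no promoter, extra polyadenylation signal, drug marker or intact guide target. One transcript will yield actin and reporter separately.
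3. About four days after transfection, I will sort the green cells, expecting roughly 2%, and grow single-cell colonies.
4. Using primers outside the arms, I will confirm both junctions and a remaining wild-type allele. Heterozygous colonies with even nuclear signal go to nuclear transfer. I must resist picking the brightest.
5. I will follow gait in founders and offspring well past five months before expanding, and have the brain, spinal cord and muscle of any affected pig examined. Wild-type matings should give about half carriers and avoid homozygotes, whose health is unknown.
6. I will compare GFP with DAPI in frozen sections of every tissue we need. Paraffin destroys the fluorescence, so those blocks will need anti-GFP antibody.

Could I just put CAG into ROSA26? That is untested, and a safe site cannot stop a protein from being toxic. Still, the dose explanation is unproven and no safe threshold is known, so the gait checks stay in.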